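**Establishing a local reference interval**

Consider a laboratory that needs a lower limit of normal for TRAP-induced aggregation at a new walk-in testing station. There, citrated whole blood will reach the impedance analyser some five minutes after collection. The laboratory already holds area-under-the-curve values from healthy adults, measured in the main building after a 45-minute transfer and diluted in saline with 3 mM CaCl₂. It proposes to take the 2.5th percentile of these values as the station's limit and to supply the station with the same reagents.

A limit borrowed in this way would probably label too many healthy people as poor responders. Identical reagents do not ensure comparable results, because calcium-diluted citrate blood gives roughly 30% less TRAP aggregation at five minutes than after resting. Blood diluted in saline alone responds fully from the outset, and so appears to give the larger early signal despite lacking added calcium.

There are two sound designs. The preferred routine is to hold station samples for 45 minutes, retain the calcium diluent, and verify the existing limit on site. If immediate testing is essential, the station should adopt calcium-free 154 mM NaCl and derive a new percentile from healthy people tested at five minutes. Rescaling the old values is no substitute, since an average shift does not locate the tail of a distribution.

The underlying evidence is narrow and may not extend to patients. Before recruiting, assay split specimens in both diluents at five and 30 minutes, and estimate each mean paired difference with its confidence interval. Report the final limit together with its tube, diluent, agonist and delay.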